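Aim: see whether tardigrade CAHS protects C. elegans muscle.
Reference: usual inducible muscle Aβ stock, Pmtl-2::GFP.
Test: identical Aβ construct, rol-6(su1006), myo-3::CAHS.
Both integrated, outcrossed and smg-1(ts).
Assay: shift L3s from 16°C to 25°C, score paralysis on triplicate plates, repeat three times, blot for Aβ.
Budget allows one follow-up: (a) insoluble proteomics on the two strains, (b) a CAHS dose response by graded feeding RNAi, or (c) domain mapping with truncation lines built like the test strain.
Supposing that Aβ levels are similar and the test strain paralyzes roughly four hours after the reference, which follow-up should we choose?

The two strains differ in more than CAHS. The test animals carry rol-6(su1006), while the reference carries a GFP marker and moves normally. The roller allele twists the cuticle and the attached body wall muscles, changing the very movement used to score paralysis. It could shift either the onset of paralysis or the point at which an observer calls it, so a four-hour delay cannot yet be assigned to CAHS.

Similar Aβ levels argue against weaker induction, and the shared smg-1 background and temperature shift make the induction system comparable. Replication shows that the delay is reproducible, while outcrossing removes most unlinked mutations. However, neither separates CAHS from its marker or integration site, because these travel together.

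Proteomics on the two strains would inherit that ambiguity, and any difference in insoluble proteins might reflect the marker or background. Truncation lines would all be rollers too. If the marker causes the delay, every fragment could appear protective, and the budget would be spent mapping an effect that CAHS does not have. Graded RNAi, in contrast, varies CAHS within one strain while holding the marker and insertion fixed. Body wall muscle responds to feeding RNAi, so this option can test causation as well as dose dependence.

Choose (b), starting the feeding early enough to deplete CAHS before the L3 shift and using empty vector as the zero dose. Blot for CAHS and Aβ across the series, since a flat response means little unless CAHS falls substantially, and a shift is interpretable only if Aβ stays steady. Also run the reference on the same bacteria, because the RNAi diet can itself alter paralysis timing. If the delay shrinks as CAHS falls, you have good evidence of protection. If it persists after strong depletion, the marker or background is the likelier cause, and the delay should not be reported as CAHS protection.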